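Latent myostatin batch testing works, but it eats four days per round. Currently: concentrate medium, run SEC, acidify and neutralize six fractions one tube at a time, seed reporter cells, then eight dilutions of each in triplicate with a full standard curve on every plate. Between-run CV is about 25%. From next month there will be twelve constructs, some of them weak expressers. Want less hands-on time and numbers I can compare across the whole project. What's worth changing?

I'd stop assaying individual fractions and compare one pool per construct against a single frozen reference.

- Make that reference from a large batch of latent material, store single-use aliquots at -80°C, and calibrate it once against mature myostatin. Activate an aliquot with every run, since relative potency cancels much of the daily variation.
- Screen activated medium directly if background allows, reserving SEC for finalists. Concentrate weak expressers about tenfold, alongside identically processed empty-vector medium.
- Activate in a polypropylene plate with a multichannel. Establish fixed acid and base volumes for each buffer or medium, and include 0.1% BSA to limit losses.
- Freeze assay-ready reporter cells from one passage, and seed them the day before samples are ready.
- Run five threefold dilutions in duplicate. Four constructs, the reference and controls fit on one plate, so twelve need three.
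- Repeat two non-saturating dilutions, reference included, with 100 nM GASP1 to block myostatin. Acid-treated medium can signal even after SEC, possibly through latent TGFβ, inflating weak expressers most. Convert both readings to concentrations, subtract, and report the blocked activity. The unblocked signal should resemble acid-treated empty-vector medium.

Measure myostatin in each sample too, by tag ELISA or quantitative reducing Western, or poor expression will look like poor potency. Include unactivated sample at the top dose to catch constructs that have lost latency.

Before switching, run three existing batches both ways and confirm that GASP1 silences mature myostatin. If background dominates or crude medium suppresses a myostatin spike, keep a cleanup step, ideally parallel tag capture. Then track a second frozen control across runs, aiming for a CV around 15%. Confirm finalists without acid, on reporter cells transfected with the activating protease TLL2.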